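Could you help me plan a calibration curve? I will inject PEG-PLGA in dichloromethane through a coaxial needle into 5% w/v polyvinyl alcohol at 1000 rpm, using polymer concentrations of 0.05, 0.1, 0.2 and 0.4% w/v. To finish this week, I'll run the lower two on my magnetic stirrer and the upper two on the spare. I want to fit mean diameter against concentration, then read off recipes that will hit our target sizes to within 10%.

Make all four concentrations on the stirrer you will later use for production. Changing the stirrer alone can move mean PEG-PLGA particle diameter by about a third at the same set rpm. In your plan, any such shift would land between 0.1 and 0.2% and be fitted as a concentration effect, so the recipes could miss by far more than 10%. That figure rests on just one pair of models with one recipe and speed, so your own gap would need measuring.

1. Label one physical stirrer, and fix the bar, vessel and needle. A shorter bar gives larger particles, so keep yours out of the shared drawer.
2. Make three independent batches at 0.1% as a reference, and measure at least 200 particles.
3. Check that the batch means agree well within 10%. Use the means, because individual particles vary widely even when batches agree. Passing this check tells you nothing about the spare.
4. Make the other concentrations on that setup and fit the curve.

If you need the spare, do the following before combining any data.

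5. Make three reference batches on each unit with the same setting, bar, vessel and needle. Record actual bar speed and bath temperature to see whether either runs slow or warm. Do this even if the models match, since the cause could be wear or calibration as well as design.
6. If both the gap between stirrer means and the batch scatter are well within 10%, treat the pair as interchangeable under those conditions.
7. If the gap exceeds the scatter, the first thing to try is making every concentration on both and modeling concentration, stirrer and their interaction. That turns four combinations into eight.

With only a week, those extra batches would probably cancel the time saved. Build the curve on your own stirrer and make the target sizes there too.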